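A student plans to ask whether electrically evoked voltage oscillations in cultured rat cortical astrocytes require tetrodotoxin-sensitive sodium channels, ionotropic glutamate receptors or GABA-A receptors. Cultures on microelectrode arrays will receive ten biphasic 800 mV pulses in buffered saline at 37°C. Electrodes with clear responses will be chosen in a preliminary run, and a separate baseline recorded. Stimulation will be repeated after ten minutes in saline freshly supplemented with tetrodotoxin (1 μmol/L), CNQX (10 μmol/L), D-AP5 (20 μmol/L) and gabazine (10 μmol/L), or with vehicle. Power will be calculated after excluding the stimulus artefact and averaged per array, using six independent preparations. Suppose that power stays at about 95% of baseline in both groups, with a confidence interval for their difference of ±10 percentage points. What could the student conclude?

Our electrode reports local voltage, whatever produces it. That could include astrocyte membrane currents, activity from stray neurons, or electrode recovery after the pulse. If conventional spikes or fast synaptic transmission generated much of the power, this mixture should cut it sharply. If none of its targets contributed, we would see drug and vehicle tracking each other, as they do here.

Could we get the same result because the blockers weren't working? These are standard effective concentrations, freshly added, and ten minutes is ample to reach an exposed monolayer. Tetrodotoxin at 1 μmol/L is roughly a hundred times the half-blocking concentration for sensitive channels. The receptor antagonists are competitive, but a large saline bath is unlikely to sustain enough transmitter to overcome them. We would need a bad stock or a gross dilution error, and nothing points to either. Testing the mixture on a neuronal culture would be reassuring, but the interpretation needn't wait for it.

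We should also ask what we would see if the signal weren't cellular, since electrode noise would ignore these drugs too. Excluding the artefact removes the main transient, and a smooth residual decay is distinguishable from sustained oscillation in the raw traces. Still, drug resistance cannot itself establish an astrocytic origin, and that separate claim needs support such as silent cell-free arrays. It doesn't alter the answer about whether these targets are required.

The student can conclude that, under these conditions, the evoked oscillations do not require tetrodotoxin-sensitive sodium channels, AMPA/kainate or NMDA receptors, or GABA-A receptors. The matching 5% decline in vehicle is consistent with slight drift, and the interval argues against a net drug effect larger than about ten percentage points. Smaller contributions remain possible, and we haven't excluded tetrodotoxin-resistant channels, metabotropic receptors or direct effects of the pulse on the membrane.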